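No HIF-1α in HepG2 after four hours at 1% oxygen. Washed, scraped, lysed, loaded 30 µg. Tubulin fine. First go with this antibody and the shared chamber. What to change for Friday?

Change the harvest first. HIF-1α has a half-life of about five minutes once oxygen returns, so it can disappear while you wash and scrape. Take out one dish at a time, aspirate, skip the wash and immediately add hot SDS sample buffer, about 150 µL per 35 mm dish. Scrape, heat for five minutes and sonicate. Lyse inside the chamber if it has glove ports.

On Friday, run normoxic and hypoxic cells alongside cells given 100 to 200 µM cobalt chloride or 1 mM DMOG for four hours in air.

- If both treatments give a band, the harvest was the likely problem.
- If only the chemical control works, suspect the chamber. Check it with an independent oxygen meter, book it so nobody opens it, and use a shallow layer of medium equilibrated at 1% overnight.
- If neither works, suspect the antibody or transfer. Confirm the secondary matches, incubate the primary overnight at 4°C, and check Ponceau around 120 kDa, where HIF-1α runs. Good tubulin doesn't prove that larger proteins transferred. If transfer is fine, borrow a proven antibody.

Unwashed dishes carry over serum, and sample buffer interferes with protein assays, so seed equally and load equal volumes.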